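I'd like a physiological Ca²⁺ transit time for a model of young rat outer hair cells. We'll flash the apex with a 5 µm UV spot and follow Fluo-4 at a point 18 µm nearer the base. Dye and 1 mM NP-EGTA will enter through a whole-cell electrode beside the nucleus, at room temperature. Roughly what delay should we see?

You intend to call the number physiological, yet the tools producing it interact with the moving signal. Such tools can reset a process without visibly harming anything. A tagged fragment used to trace yeast prion aggregates, for instance, can hide a mutation's effect on their size, possibly by recruiting proteins that split them.

Your active ingredient is unspent cage, which binds Ca²⁺. The electrode replaces it continuously, probably creating a sink just where your signal is heading. You might see about three seconds where an intact cell takes about one, and your model would inherit that slowness.

Take the transit time from ester-loaded cells with no electrode attached, despite the unknown internal concentrations. Incubate for 40 minutes at 37°C in DMEM containing 250 µM sulfinpyrazone and 20 µM each of NP-EGTA AM and Fluo-4 AM. After three L-15 rinses, image immediately. Lengthen the flash from 5 ms only until the far end responds, then fit distance against half-rise time.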